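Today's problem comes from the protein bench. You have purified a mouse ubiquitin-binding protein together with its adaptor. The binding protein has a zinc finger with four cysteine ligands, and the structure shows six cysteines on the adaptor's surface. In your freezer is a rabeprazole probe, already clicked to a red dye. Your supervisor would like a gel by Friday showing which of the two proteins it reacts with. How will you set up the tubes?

Those six surface cysteines should catch your eye. This probe forms a disulfide, and a disulfide beside free thiols can exchange. The finger adds more thiols of its own once it is modified and loses zinc. So if you label now and block later, you may get a smear for the real target and a convincing band for the adaptor. Nothing you add at the end will send the dye back.

You therefore put N-ethylmaleimide, or NEM, in first and leave it there. Why doesn't that kill the reaction? Zinc protects its ligands fairly well from NEM, yet they still pick up the probe.

Thaw your complex on ice and bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5. Keep reductants and chelators out. Take 10 µL, add 10 µL of freshly made 40 mM NEM in the same buffer, and give it ten minutes at room temperature. Now add 10 µL of 3 µM probe and set your timer for two and a half minutes. When it rings, go straight into non-reducing sample buffer, then run and scan the gel.

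What is your negative control? It cannot be the NEM tube. Use the thioether probe that cannot be activated, or reduce a sample after labelling. Later, mutate several ligands one at a time, because the reaction may manage without one of them.

I should warn you that the evidence here is slim, so check 0, 1, 10 and 50 mM NEM yourselves and use the lowest that labels sharply and selectively. Measure the intact mass after NEM, too. Divide the gain by 125 Da, and you should get roughly the number of cysteines outside the zinc site. Substantially more suggests that the finger is being alkylated and may not tolerate pretreatment. Because protection is never complete, Friday's gel can identify the reactive protein, but it cannot give you occupancy.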